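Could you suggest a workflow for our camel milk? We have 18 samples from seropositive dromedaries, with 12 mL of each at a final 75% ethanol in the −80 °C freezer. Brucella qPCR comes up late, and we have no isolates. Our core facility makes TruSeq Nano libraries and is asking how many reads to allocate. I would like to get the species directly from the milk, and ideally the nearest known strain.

Your extraction matters most. A total DNA preparation will probably be more than 95% camel, so start with HostZERO, which lyses host cells and digests their DNA before the bacteria are opened. Don't let the ethanol put you off. Although it damages membranes, Brucella stored this way can keep enough DNA through the nuclease step to be found at very low counts.

1. Set up a pilot in which a few samples are divided between depletion and ordinary extraction. Include negative milk, a blank for each kit, and milk that an authorised laboratory has spiked before adding ethanol. You need this check because experience with ethanol covers just one species and one kit, and some loss may occur.
2. Mix each thawed sample and withdraw 4 mL, which contains 1 mL of milk. Spin at 16,000 × g, carefully take off all the supernatant, and resuspend in 200 µL of PBS.
3. Complete the host depletion, then bead beat in a precooled mill at 50 Hz for 3 minutes and finish the kit protocol.
4. Warn the core to expect little DNA. Below 2 ng/µL, they should simply use 50 µL per library.
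5. Run Kraken2 and check the Brucella assignments by BLAST. Continue with depletion if confirmed reads per million go up and clearly beat the negatives.
6. Multiply that rate by depth in millions to predict your target reads. You need roughly 1,000 for species and 4,000 for the strain or a near relative. If your rate were 50 per million, you would order 20 million or 80 million reads, respectively.
7. Map those reads against candidate genomes and pick the lowest number of SNPs per covered base.

If Pseudomonadaceae or Burkholderiaceae seem enriched, look at the blanks before believing it. Also hold back some undepleted milk, because the treatment removes free DNA and can reduce resistance genes, Staphylococcaceae, Moraxellaceae and rare families.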